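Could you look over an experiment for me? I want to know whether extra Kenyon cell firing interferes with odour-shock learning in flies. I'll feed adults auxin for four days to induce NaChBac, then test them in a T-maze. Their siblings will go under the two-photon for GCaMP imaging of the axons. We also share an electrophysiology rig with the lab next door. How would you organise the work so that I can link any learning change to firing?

The usual approach is to trust the channel's reputation and check with axonal calcium, and both mislead here. Four days of adult NaChBac strongly suppresses Kenyon cell spiking and impairs learning, yet odour responses in axons and dendrites resemble controls.

Use that shared rig. After four days of auxin, make somatic whole-cell recordings in vivo from expressing flies and identically fed flies without the channel. Hold near −60 mV and deliver one-second steps from −40 to +100 pA in 10 pA increments. Compare spike counts at each step, checking the small, fast spikes by eye and excluding slow plateaus. If you can't get rig time, image cell bodies, where a reduced odour response can reveal a deficit but a normal one cannot establish normal spiking.

Why should axonal calcium survive, you might ask? Probably the plateaus open calcium channels while local compensation builds up the influx over days, although a passive side effect of expression is also possible. Your plan is the same either way, so let the day-four counts decide how you describe firing.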